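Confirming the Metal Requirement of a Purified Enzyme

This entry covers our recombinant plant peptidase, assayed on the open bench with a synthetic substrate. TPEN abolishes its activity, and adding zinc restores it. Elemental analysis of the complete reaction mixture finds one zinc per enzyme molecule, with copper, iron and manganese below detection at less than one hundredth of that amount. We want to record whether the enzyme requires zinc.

1. Run the usual zinc add-back, and accept recovery as evidence of a zinc requirement. Remove TPEN by buffer exchange, then titrate in high-purity zinc to about one equivalent, since a large excess can inhibit peptidases.
2. File the elemental analysis with the result, because it justifies this reading. Rescue is ambiguous in oxygenated cells and other copper-containing samples, where TPEN traps Cu(I) as Cu(II) and zinc loading prevents that capture too. Such samples need the permeant Cu(I) chelator PSP-2 and its copper-loaded form alongside TPEN. This mixture has essentially no copper to lose, so those groups are unnecessary even in air.
3. Include vehicle and zinc-preloaded TPEN. The loaded chelator should leave activity intact, showing that inhibition requires an empty metal-binding site.
4. Carry untreated enzyme through the same buffer exchange, and keep a depleted portion without added zinc. These separate handling losses and spontaneous recovery from true restoration.
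5. Use the same clean reagents throughout so that the analysis still applies. If the controls behave as expected, record the enzyme as zinc-dependent.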